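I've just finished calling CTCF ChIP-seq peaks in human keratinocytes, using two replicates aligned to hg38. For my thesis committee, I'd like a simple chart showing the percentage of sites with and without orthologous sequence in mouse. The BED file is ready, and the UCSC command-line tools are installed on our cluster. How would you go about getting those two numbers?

Most people would chart liftOver's failures as "without," which overstates that slice because even lenient settings cannot find regions missing from the chains. An independent alignment can recover many, even if its overall mapping rate is identical.

I would run liftOver at minMatch 0.1, then check every peak in Ensembl's mammalian EPO alignment on matched assemblies, accepting any with a base aligned to a mouse base. Chart only those failing both as non-alignable. That slice could be about half as large, but evidence is sparse, so plot your actual counts.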